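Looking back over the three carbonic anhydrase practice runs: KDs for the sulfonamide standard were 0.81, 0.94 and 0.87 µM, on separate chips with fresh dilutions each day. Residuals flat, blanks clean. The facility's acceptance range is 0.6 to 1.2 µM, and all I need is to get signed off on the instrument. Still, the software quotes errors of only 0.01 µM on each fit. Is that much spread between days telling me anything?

No, that spread is normal, and your runs are good. The three values average 0.87 µM with a standard deviation of about 0.07 µM, or roughly 7%, which is good agreement for separate chips and fresh dilutions. All three sit comfortably inside the facility's range.

The software's 0.01 µM describes only how tightly that one dataset pins down the fitted value, assuming the model and the concentrations you entered are exactly right. It knows nothing about pipetting or differences between surfaces, so it is almost always much smaller than the variation between days. A 5% error in your top concentration, for example, shifts the KD by about 5% while leaving the fit looking just as good.

For the sign-off, report 0.87 ± 0.07 µM (mean ± SD, three independent runs), list the individual values, and attach the sensorgrams with their fits, residuals and blanks. You can send that in without another run.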